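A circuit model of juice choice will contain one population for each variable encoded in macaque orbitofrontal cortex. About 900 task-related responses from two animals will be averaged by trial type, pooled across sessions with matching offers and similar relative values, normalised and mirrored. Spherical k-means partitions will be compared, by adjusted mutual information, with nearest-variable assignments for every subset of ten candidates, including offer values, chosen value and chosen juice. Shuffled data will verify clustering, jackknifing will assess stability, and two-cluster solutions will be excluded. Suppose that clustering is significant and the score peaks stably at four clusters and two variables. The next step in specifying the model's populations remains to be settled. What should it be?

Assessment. The number of populations will be inherited from this analysis, so what matters is whether distinct variables remain distinguishable after processing. Mirroring gives every response an opposite, and each variable should therefore generate two clusters. Four clusters with two variables is internally consistent, but that pairing is largely built in and provides little independent support.

Pooling could blur the responses, since chosen value depends on the relative value of the juices. Matching offers and restricting relative values should keep that distortion modest. Sampling accident is also an unlikely explanation, given about 900 responses and a stable jackknife. However, stability would equally accompany a consistently coarse partition, and shuffling establishes only that some structure exists.

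The more serious loss occurs when responses become directions on a sphere. Only their shapes across trial types survive, and the candidates have correlated shapes. A large offer of one juice tends to bring both a high chosen value and the choice of that juice. Separate populations can consequently occupy overlapping patches. A partition that merges neighbours puts its boundaries in sparse regions, where clustering and variable assignment readily agree. A correct, finer partition must cut through overlaps, where noise produces disagreement. Adjusted mutual information corrects for chance agreement, but can still favour the merged description. Excluding two-cluster solutions removes only the most extreme case, and the observed peak sits at the smallest complete mirrored solution remaining.

The next step should therefore be a recovery simulation before any populations are fixed. Synthetic responses should be generated from the winning pair and, separately, from both offer values, chosen value and chosen juice, using the actual offers, realistic noise and unequal population sizes, then passed through the identical pipeline. If both sets peak at two variables, the peak cannot determine the architecture. If each returns its true number, two populations become defensible. Merging is a substantial risk rather than an established fault, and until it is tested, two should be treated as a likely lower bound.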